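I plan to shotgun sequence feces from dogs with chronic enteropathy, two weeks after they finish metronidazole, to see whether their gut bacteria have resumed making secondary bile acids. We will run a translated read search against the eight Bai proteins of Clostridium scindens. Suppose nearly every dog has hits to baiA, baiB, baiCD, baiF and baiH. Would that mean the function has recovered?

The usual approach is to treat several agreeing genes as confirmation, but these five can agree without production. In children with short bowel syndrome, they turn up even in stools with almost no secondary bile acids, whereas baiE, baiG and baiI appear only in stools rich in them. In dogs, that is a risk to check before declaring recovery.

Measure fecal bile acids in a subset that includes non-producers. Samples taken during treatment are a good place to look for those. Compare each gene separately with the measurements.

Broaden your references too, since C. scindens alone can miss divergent carriers. Add uncultured Oscillospiraceae (CAG:103 and UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25 before applying an 80% identity cutoff. Merely lowering the cutoff can admit baiE-like genes from outside complete operons.

If the five genes appear regardless of production, try baiE as the deciding marker, counting baiG and baiI as support without requiring them. Report recovery using the rule that tracks bile acids in your dogs.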